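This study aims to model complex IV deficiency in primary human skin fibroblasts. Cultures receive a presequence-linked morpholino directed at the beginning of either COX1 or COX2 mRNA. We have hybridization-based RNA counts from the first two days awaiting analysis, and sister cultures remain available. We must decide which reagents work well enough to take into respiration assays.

Accept reagents by reduced labeling of their newly made target protein under emetine, and assess each RNA separately. Unchanged RNA does not mean failure. Nor does selective loss mean toxicity, since a non-cleaving COX1 blocker can swiftly deplete its transcript in human cells, though not in isolated mitochondria. We will compare counts against internal-site morpholinos, expecting the COX1 control to cause no depletion.

Fibroblasts may behave differently, so we will verify this. Reduced translation remains a tentative explanation, because ribosome inhibitors produce unexplained falls, rises or no change in COX1 mRNA across laboratories.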